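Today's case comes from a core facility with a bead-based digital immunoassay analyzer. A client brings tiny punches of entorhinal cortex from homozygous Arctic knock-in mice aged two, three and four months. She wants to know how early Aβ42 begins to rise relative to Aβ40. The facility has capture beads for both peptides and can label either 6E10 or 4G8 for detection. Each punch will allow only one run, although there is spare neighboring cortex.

You could settle this in a minute with an antibody map. Arctic changes the 4G8 site, so you label 6E10. And you might have just discarded your better detector.

What the instrument needs is signal above background in a brain extract. Affinity contributes, but so do nonspecific sticking, exposure of the epitope and the forms of Aβ present. On the MSD platform, 4G8 is in fact the sensible first choice for young Arctic brain. The backing for that is slight, and we cannot assume it carries over to beads. So we label both and spend the spare cortex finding out.

First, homogenize it in Tris-buffered saline, centrifuge for an hour at 100,000 g and keep the supernatant. Give the pellet three hours in 5 M guanidine.

Second, pool each fraction from the youngest mice, where you expect the least peptide, and divide it between the detectors. Clean synthetic peptide is no substitute here.

Third, make a dilution series, starting as concentrated as the beads tolerate. Match the guanidine in your standards, remembering that twentyfold dilution still leaves 250 mM.

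Fourth, multiply each reading by its dilution factor and check that the answers agree. Add a known spike to parallel aliquots and check that you get it back.

Fifth, among the conditions that pass, take the detector that still quantifies the most dilute extract. Make that judgment for each peptide, because success with Aβ40 promises nothing about Aβ42.

Sixth, extract the precious punches in the same way, run them, and give the client both concentrations and Aβ42/Aβ40.

Now bring the mutation back to mind. Suppose each reading is k times the truth. If both peptides share that k, her ratio is right even though her concentrations are off. If she later wants absolute comparisons with another genotype, she will need synthetic calibrators matching each one.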